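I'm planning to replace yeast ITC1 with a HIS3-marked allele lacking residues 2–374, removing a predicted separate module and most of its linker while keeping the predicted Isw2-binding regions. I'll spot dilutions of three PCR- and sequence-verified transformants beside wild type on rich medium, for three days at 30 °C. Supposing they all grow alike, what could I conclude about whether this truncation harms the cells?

A spot assay reports how many cells form colonies and roughly how fast those colonies grow. It readily shows a severalfold loss of viability or marked slowing, though it misses fitness differences of a few percent. Itc1 partners Isw2 in sliding nucleosomes, and yeast grow well on rich medium without it, so you are mainly asking whether this allele does something worse than simple loss.

Could the shortened protein be degraded, hiding a toxic effect? Removing a separate module at its linker should generally leave the rest able to fold, and you're keeping the predicted Isw2-binding regions, so I have no particular reason to expect that. And if its level were lower, that would be part of what this allele does at its own locus. The cells carrying it would still be growing normally. Abundance would matter for a claim about what the missing module does, but it doesn't change the answer to your growth question.

So if all three transformants match wild type in colony size and in the last dilution that grows, you can conclude that deleting residues 2–374 causes no obvious growth or viability defect on rich medium at 30 °C. Agreement among three independent isolates also makes a chance suppressor unlikely. Whether the complex still positions nucleosomes normally is a separate question, and you would have healthy strains with which to ask it.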